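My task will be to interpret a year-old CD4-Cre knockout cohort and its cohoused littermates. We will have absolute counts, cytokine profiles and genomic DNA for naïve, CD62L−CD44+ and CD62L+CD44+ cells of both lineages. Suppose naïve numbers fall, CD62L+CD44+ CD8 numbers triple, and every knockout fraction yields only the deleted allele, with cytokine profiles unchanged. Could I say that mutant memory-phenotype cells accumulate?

Different microbial exposure is the first thing colleagues will suggest, but the groups share cages. More interesting is the rise of one population as another empties, since cells spared by a harmful deletion can grow into the gap. In CD4-Cre mice, rare undeleted cells can do this and become CD44-high, making mutant loss resemble memory formation.

For that to be the explanation, the expanded cells must still carry the floxed allele. Here the DNA would come from those very cells, in the same mice and at the same age, and would contain only the deleted form. Escape could not account for the increase.

I would therefore take the counts at face value and report that mutant memory-phenotype CD8 cells accumulate as naïve cells decline. Both altered differentiation and homeostatic expansion of mutants would remain plausible routes.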